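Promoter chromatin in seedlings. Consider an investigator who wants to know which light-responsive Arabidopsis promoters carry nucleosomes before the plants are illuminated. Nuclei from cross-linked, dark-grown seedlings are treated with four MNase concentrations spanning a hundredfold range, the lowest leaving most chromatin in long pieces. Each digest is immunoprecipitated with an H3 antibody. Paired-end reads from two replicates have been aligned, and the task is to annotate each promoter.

The most informative reads are the short fragments of the lightest digest. Fragile nucleosomes are cut internally even at that dose, so a nucleosome-sized window misses them. Including every length also fails, because short pieces may make up only a few percent of the library.

1. Disable filters that discard short inserts. Divide each digest into fragments under 140 bp and fragments of 140–200 bp, checking that the boundary lies just below the mononucleosome peak.

2. Pool consistent replicates within each concentration. Convert each size class in each digest to counts per million (CPM) of its own total. Spike-ins are unnecessary.

3. Call candidates from the lightest digest's short fragments. Call ordinary nucleosomes from 140–200 bp fragments pooled across digests.

4. Require five fragments per candidate. Retain those that overlap no ordinary nucleosome or have at least fourfold more short than mononucleosomal CPM in the lightest digest. This removes debris from merely accessible nucleosomes.

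5. Regress log2(short CPM + pseudocount) on log2(MNase concentration), with the median of sample medians as the pseudocount. Remove the slopes' GC trend by LOESS with span 0.1. Strongly negative scores indicate instability.

6. Plot score against rank, scaling both axes from zero to one. Call the low tail fragile until the smoothed slope first falls below one. Flag promoters with such a position within 200 bp upstream of the transcription start site.

Compute depth as fragment count × repeat length (about 170 bp) / mappable genome size. Aim above 240 overall and 1.3 for light-digest short fragments. Even then, a missing call does not prove depletion.

Support comes mainly from flies and yeast, so verify the pattern in seedlings. Flagged promoters should show a light-digest short-fragment peak within the mononucleosomal trough, whereas heavy-digest short fragments should follow the ordinary array. These averages give neither absolute occupancy nor the particle's structure.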